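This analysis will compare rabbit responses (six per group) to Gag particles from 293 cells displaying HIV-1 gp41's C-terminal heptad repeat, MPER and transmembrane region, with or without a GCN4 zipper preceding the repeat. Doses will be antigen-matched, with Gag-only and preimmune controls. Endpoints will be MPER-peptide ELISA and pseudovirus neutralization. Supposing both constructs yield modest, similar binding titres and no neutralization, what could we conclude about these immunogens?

We would conclude that both constructs are modestly immunogenic for the MPER, that neither induces detectable neutralizing antibodies under this regimen, and that the zipper gives no evident benefit. This assumes that titres exceed the Gag-only and preimmune values. With six rabbits per group, a small difference between constructs could be missed.

Masking or distortion of the MPER by the zipper is a poor explanation. GCN4 lies at the far end of the heptad repeat, several nanometres from the MPER if the repeat is helical. If it hid the site, that group should have lower peptide titres, yet the groups are similar. Most decisively, the construct without a zipper also fails to induce neutralization.

Binding without neutralization is a coherent result. Peptide ELISA detects antibodies to flexible MPER sequence, whereas neutralization requires recognition of an epitope that is partly buried in the membrane and exposed mainly during fusion. The antibodies raised are too scarce, too weak or of the wrong specificity to do that, so neither construct would merit advancing unchanged.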